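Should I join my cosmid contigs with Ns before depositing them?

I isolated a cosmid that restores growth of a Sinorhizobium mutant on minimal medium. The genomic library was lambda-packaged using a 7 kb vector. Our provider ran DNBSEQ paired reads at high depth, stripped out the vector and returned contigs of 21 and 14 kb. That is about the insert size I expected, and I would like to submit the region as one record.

Keep them apart for now, because Ns would assert linkage. Your cosmid might carry two unrelated fragments separated by two full backbones, which short reads collapse and vector stripping hides. The expected size settles nothing, since 42 kb with one backbone and 49 kb with two are both packageable.

Request a long-read assembly of the intact cosmid, with reads extending through each vector copy into unique sequence at either end. Merge the records only if the contigs connect with no vector intervening. Until then, describe their genomic linkage as unknown.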